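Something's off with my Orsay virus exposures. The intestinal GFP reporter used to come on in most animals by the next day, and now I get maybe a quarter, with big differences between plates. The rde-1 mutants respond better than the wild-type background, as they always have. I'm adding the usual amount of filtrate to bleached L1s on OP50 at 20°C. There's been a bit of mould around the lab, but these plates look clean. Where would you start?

I'd start with the filtrate, which has probably lost titre. A marginal dose gives this kind of patchy response, with rde-1 still doing better. I'd check things in this order:

1. Compare your current filtrate with an untouched −80°C aliquot or a fresh prep, using neat, 1:10 and 1:100 doses on three plates each. If the new material works, replace the stock. To make more, grow infected rde-1 animals until the food is just gone, wash them off, homogenise, spin, filter at 0.22 µm and freeze single-use aliquots.

2. Even out the exposure. Mix the thawed filtrate with the OP50 and L1s, cover the whole lawn, and keep worm numbers, lawn size and drying time constant. Use L1s starved no longer than overnight, and score some at 48 hours to see whether the response is just delayed.

3. If good virus doesn't help, check the reporter, since transgenes can silence over passages. Run Orsay FISH or RNA1 RT-qPCR on the same populations. Plenty of virus with little GFP means you should thaw an earlier worm stock. For a pals-5 reporter, bortezomib provides a positive control without virus.

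Mould is an unlikely cause on clean plates, though fresh plates and OP50 are a cheap precaution. Once it works again, titre each new batch and use a few times the lowest dose that gives a full response.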